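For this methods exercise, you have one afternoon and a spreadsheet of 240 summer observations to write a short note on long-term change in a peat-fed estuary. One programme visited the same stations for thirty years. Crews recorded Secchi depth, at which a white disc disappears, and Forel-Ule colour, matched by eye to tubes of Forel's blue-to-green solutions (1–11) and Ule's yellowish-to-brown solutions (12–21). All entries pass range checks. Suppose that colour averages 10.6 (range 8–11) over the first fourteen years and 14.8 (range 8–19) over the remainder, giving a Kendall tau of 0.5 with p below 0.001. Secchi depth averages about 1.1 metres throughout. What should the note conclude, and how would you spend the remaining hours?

A rise of four colour classes in a peat-fed estuary looks like browning, which is plausible. But the early numbers are oddly shaped. With a mean of 10.6 and a maximum of 11, the average shortfall from the top is 0.4. Every lower reading falls short by at least one class, so at least 60% of the early readings must be exactly 11. At eight observations a year, that is roughly 67 or more of 112, with none above.

Could the water really have sat there? It varied down to 8, and later spanned twelve classes, so a natural wall lasting fourteen years is hard to believe. And 11 is exactly where Forel's tubes end. If early crews carried only those, any browner water would have been matched to the last tube. Adding Ule's tubes would then raise the mean with no change in the estuary, and every entry would still pass a range check. The Kendall test would respond just as readily to that step as to real browning.

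Moving stations cannot explain it, since they were fixed, and a change of observers might shift readings by a class or two but would hardly create that ceiling. The steady Secchi depth fits an equipment change, because much more dissolved peat colour should reduce clarity. Still, sediment could dominate visibility at 1.1 metres, so I cannot claim that colour stayed constant.

I would spend the first hour plotting readings by year and station, then recoding everything above 11 as 11 and comparing the yearly share in that top class. This puts both periods on a common scale, although change within the brown range is unrecoverable. The second hour would go to finding a field manual or asking the programme which tubes were carried around year fifteen, and the rest to writing.

My note would conclude that average clarity shows no evident change, and that the colour record cannot establish browning, because its rise very probably reflects an extension of the scale, pending confirmation from the programme.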